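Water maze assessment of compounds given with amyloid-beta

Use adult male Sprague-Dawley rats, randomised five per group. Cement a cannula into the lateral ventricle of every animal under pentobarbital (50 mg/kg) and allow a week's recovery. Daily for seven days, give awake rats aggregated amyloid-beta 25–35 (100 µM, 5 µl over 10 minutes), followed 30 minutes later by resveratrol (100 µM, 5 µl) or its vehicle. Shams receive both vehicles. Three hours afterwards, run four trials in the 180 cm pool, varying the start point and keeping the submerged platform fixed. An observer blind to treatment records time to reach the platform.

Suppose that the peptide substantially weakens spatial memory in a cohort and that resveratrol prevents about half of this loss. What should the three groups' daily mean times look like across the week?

I start with what the clock measures. With a fixed, hidden platform and changing start points, a rat gets faster by learning the procedure and then the platform's position relative to room cues. Weaker spatial memory should therefore slow the improvement from day to day.

Could the cannula or infusions instead make rats poor swimmers? That would lengthen times, but shams have the same surgery and the same two infusions, and everyone has a week to recover from the operation and anaesthetic. To distort the comparison, the peptide or resveratrol itself would have to change swimming considerably. Doubling the time through speed alone would mean swimming half as fast, which seems unlikely three hours after half a nanomole of either compound. Swim speed or a visible-platform trial could confirm that.

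I also wonder whether the task is easy enough for everyone to reach the same minimum time. Impaired rats can improve by searching more efficiently, but in a 180 cm pool that rarely matches heading straight for the platform. It might narrow the late gaps without erasing a substantial deficit.

So I expect three falling curves that begin close together on day one, when no rat knows the location, and separate over the next few days. Shams should fall fastest and level off lowest, peptide plus vehicle should stay highest, and peptide plus resveratrol should lie between them. As a rough illustration, all might start near 50 to 60 seconds and finish near 10 to 15 for shams, 35 to 40 for peptide alone and 25 with resveratrol, although half the memory loss need not translate into exactly half the time difference.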